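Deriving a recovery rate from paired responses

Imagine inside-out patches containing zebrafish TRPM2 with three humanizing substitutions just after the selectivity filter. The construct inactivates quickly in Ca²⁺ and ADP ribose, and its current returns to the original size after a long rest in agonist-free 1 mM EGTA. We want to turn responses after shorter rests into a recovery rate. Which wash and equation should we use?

Peak current is proportional to the number of available channels, provided that voltage and agonist concentrations stay fixed. After complete inactivation, the available fraction is therefore R(t) = I(t)/I₀, where I₀ is the first peak and I(t) is the peak after a rest of length t.

Let A be the fraction able to recover in the chosen wash. If recovery is a single step with rate k, then dR/dt = k(A − R). Starting from zero gives R(t) = A[1 − exp(−kt)].

The wash becomes a concern when it leaves A near zero, as EGTA does for wild-type human TRPM2. There, a flat curve cannot prove intrinsic irreversibility, because ligand-free, Mg²⁺-free 10 mM CDTA can bring some current back, although that finding is tentative and its extent unmeasured.

This construct regains its entire response in EGTA, so A = 1 despite its humanizing substitutions and rapid inactivation. A stronger chelator has no missing fraction to reveal. Keep the ordinary EGTA wash, fit R(t) = 1 − exp(−kt), check that one exponential describes the points, and report 1/k as the recovery time constant.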